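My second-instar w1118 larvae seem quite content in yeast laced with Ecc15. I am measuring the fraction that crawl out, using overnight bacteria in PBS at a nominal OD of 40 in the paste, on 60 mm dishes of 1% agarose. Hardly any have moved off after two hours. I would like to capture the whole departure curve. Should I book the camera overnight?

Change the dishes first. Your dose is ample, but larvae generally stay on this mixture over agarose. The probable reason is that stationary-phase cells make the repellent only after their metabolism restarts, which takes more than yeast paste. Divide your next batch between agarose and LB or apple-juice agar. Let the spots stand for half an hour at room temperature, add larvae, and record in the dark for 2.5 hours, including uncontaminated yeast on nutrient agar. Expect departures from the contaminated nutrient plates to begin within minutes.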